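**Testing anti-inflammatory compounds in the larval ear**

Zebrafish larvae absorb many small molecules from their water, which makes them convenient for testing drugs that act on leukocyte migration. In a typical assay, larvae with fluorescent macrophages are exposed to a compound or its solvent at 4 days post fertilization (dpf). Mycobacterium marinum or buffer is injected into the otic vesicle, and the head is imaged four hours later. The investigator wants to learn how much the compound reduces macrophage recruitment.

Draw the counting region to include both the vesicle and a band of tissue around it. At 4 dpf, macrophages enter the vesicle less readily than at 3 dpf and accumulate nearby. Even solvent controls may therefore have few cells inside, and an effective drug can appear inactive if only the interior is scored.

No validated band width exists, so determine one in a pilot with untreated wild types. Plot macrophage density against distance from the wall for infected and buffer-injected larvae, and place the outer edge where the curves meet. Fix this width before scoring any compound.

Record interior and band counts separately, then add them for each larva. Within each treatment, net recruitment is the mean infected total minus the mean buffer total. Confirm that the conclusion holds with a slightly narrower and a slightly wider band.

The age effect is known from qualitative imaging, and its size is uncertain. Film a few larvae from one to five hours after injection to verify that the region captures the arriving cells. Laboratories that prefer an interior count should inject at 3 dpf.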